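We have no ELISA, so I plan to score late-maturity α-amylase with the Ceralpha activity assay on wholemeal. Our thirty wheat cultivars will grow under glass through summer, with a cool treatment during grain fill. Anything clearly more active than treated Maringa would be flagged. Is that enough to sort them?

Maringa needs checking too. Summer cooling can provoke more enzyme than winter cooling, change cultivar order and make even Maringa, Halberd and Chinese Spring positive. That enzyme is in the grain, so Ceralpha will register it, and your limit could become too lenient. Not every lab sees this. In each run, mill treated and untreated grain separately from Maringa, Hartog, Janz and a susceptible semi-dwarf. If treatment raises Maringa, try treated Hartog and Janz as your reference, accepting them only when their activity remains low and the susceptible's is high.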